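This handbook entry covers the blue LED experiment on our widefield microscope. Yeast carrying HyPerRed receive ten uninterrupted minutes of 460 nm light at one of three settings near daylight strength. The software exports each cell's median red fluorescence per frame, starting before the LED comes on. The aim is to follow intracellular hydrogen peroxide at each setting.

1. Expect roughly two flat minutes, then a decline that steepens with intensity, because bleaching can outrun brightening even while peroxide accumulates. Confirm this timing locally, as evidence is limited.
2. Record peroxide-insensitive C199S cells identically at every setting. They reveal bleaching alone, assuming both probes bleach equally.
3. Divide each cell's trace by its pre-light value to obtain f, which removes expression differences.
4. Calculate R = f_sensor/mean(f_C199S), matching time and intensity. Peroxide appears only as a smaller loss than the control's, which this division turns into R above 1.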